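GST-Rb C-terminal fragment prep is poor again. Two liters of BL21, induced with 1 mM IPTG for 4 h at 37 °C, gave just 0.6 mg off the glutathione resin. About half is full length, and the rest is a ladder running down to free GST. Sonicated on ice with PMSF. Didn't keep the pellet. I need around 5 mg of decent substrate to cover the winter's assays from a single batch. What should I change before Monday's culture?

Induce cooler and more gently. Grow to an OD600 of about 0.6, cool to 18 °C, and add 0.1 to 0.2 mM IPTG for 16 h. The Rb C terminus is largely disordered, so the ladder is most likely proteolysis, much of it before lysis. Rare codons can also cause truncation, so use Rosetta or BL21-CodonPlus if you can transform in time.

PMSF alone is thin protection. Lyse in 50 mM Tris pH 8, 300 mM NaCl, 1 mM EDTA, 1 mM DTT and 0.5% Triton with a full inhibitor cocktail. Sonicate in short bursts, bind for an hour at 4 °C, and finish that day. Elute with 20 mM glutathione readjusted to pH 8.

Keep every fraction this time, and run a gel that includes cells boiled directly in sample buffer. A ladder there (clearest by anti-GST blot) means truncation inside the cells, so shorten the induction or change strain. Full-length protein in the pellet means poor lysis or insolubility, while protein in the flow-through calls for more or fresher resin.

At your current yield, 5 mg of full-length protein would take over 30 liters, so grow 6 liters and test a small portion before processing the frozen remainder. If the ladder persists, add a C-terminal His tag and use nickel as a second step, without EDTA. Dialyze, then freeze single-use aliquots in 10% glycerol at -80 °C.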